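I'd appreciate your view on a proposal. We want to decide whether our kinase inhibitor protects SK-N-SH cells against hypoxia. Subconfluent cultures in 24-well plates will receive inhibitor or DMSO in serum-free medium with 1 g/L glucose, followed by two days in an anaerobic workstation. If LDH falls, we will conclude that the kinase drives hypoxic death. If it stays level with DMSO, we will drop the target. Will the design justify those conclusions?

Most people would first try exactly this comparison, but it cannot yet justify either conclusion. The larger problem is the medium. Deprived of serum but supplied with glucose, SK-N-SH cells can come through three days of hypoxia with little damage. An effective inhibitor would then look just like DMSO, and you would drop the target for no good reason.

First, establish that there is injury to prevent. Reports on serum withdrawal are mixed across labs, so test your own stock. Seed identical numbers into wells with 10% fetal calf serum or none, place each set under both hypoxia and normoxia, and collect after one, two and three days.

Second, put the readings on a common scale. Serum has its own LDH and affects proliferation, so each condition requires a medium-only blank and a lysed maximum. Divide the blank-corrected sample by the blank-corrected maximum, and subtract the corresponding normoxic fraction.

Third, settle the medium. Keep full serum throughout if it yields more hypoxic injury. Your present medium will do if it yields clear injury that is equal or greater. Should both fail, investigate oxygen entry, exposure length and whether the cells were growing.

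Fourth, run the inhibitor in deoxygenated medium under 95% N2/5% CO2, reading at both 48 and 72 hours. Your two-day endpoint catches only the onset of release in serum-fed cells. Add a 5 µg/mL cycloheximide group, which holds serum-fed cultures at normoxic LDH levels over that period.

Finally, if the inhibitor protects, measure protein synthesis, for example by labelled amino acid incorporation. Continued translation promotes this injury, so a drug that slows it can protect without the specific mechanism you propose. Such protection may be incomplete and wane after 48 hours.

Write 10% serum and the pilot into the proposal, and judge the target only from runs in which the DMSO wells are clearly injured.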